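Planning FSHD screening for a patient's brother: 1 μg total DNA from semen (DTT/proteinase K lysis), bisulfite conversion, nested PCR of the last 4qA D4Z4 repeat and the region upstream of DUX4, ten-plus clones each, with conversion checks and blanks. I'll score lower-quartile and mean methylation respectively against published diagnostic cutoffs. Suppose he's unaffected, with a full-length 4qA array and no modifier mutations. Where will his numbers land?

Let's follow the sample through and ask what each step does. Proteinase K digests protein, and DTT breaks the disulfide bonds holding protamines together. Neither removes methyl groups, but DTT does decide whose DNA we read, because it opens sperm heads that resist ordinary lysis. Semen typically contains tens of millions of sperm per millilitre and under a million leukocytes, so even allowing for haploidy, roughly nine-tenths or more of our template will be germline DNA.

That matters because the cutoffs assume somatic cells, in which a normal D4Z4 array is heavily methylated. In sperm, D4Z4 is normally hypomethylated, like several other tandem repeats. To mislead us, methylation need only fall from typical healthy values of roughly 40–70% to around 25%, and the germline difference is large enough to do that. A few methylated somatic clones won't rescue us, especially in a lower-quartile score.

Next, bisulfite fragments the DNA, and nested PCR can amplify a few survivors unevenly. With 1 μg, or roughly 300,000 haploid genomes, that should be a minor problem. Our conversion checks and blanks will look fine, because the low methylation is real.

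Would another convenient sample, such as saliva, have the same trouble because its cell mix differs from blood? Its leukocytes and epithelial cells are both somatic and keep normal arrays methylated, so changing their proportions is unlikely to bridge the diagnostic gap.

We should therefore expect both numbers to land low, probably within the FSHD range, despite his being unaffected. Because the upstream assay samples repeats across the 4q and 10q arrays, low values in both assays would most resemble FSHD2. We shouldn't interpret semen against those cutoffs. We should run the same assays on blood or saliva, where he should score in the healthy range.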